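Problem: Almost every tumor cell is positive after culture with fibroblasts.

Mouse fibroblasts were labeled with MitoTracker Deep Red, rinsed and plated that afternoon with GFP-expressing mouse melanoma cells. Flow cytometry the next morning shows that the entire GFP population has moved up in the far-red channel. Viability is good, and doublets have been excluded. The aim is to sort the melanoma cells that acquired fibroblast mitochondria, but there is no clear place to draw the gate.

Stained cells continue to release MitoTracker long after the dye around them has been rinsed away. It reaches every recipient and accumulates in their own mitochondria, so it can shift a whole population and bury rare transfer events. The main remedy is to give the fibroblasts about a day without dye before they meet the tumor cells. An extra rinse or an hour's pause is unlikely to be enough.

1. One day ahead, label an attached T75 culture for 20 minutes at 37°C with 100 nM dye in 10 mL complete medium.
2. Rinse well with PBS and follow with five 10 mL washes of growth medium.
3. Add 12 mL dye-free growth medium and incubate for 24 hours. Overnight is the minimum, and the interval should match across runs.
4. Remove the medium, rinse with PBS, trypsinize, neutralize and spin down.
5. Wash the pellet twice, using 10 mL medium each time.
6. Count the fibroblasts and start with one per melanoma cell.

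Verify the fix on your sorter. The 24-hour figure rests on microscopy with one dye and a few cell types, and cytometry may reveal fainter leakage. Prepare donors rested for 1, 6, 16 and 24 hours, and hold each above recipients in a 0.4 µm insert for the whole assay period. Subtract the percentage positive with unstained donors from the percentage positive with stained donors. Choose a rest that leaves this difference near zero and the recipient median unmoved. Check that donors remain bright, since dividing fibroblasts dilute their label. Keep this control in every later run.

If positives persist only in direct co-culture, dye may still be crossing cell contacts. Seek discrete internal mitochondria in confocal stacks and movement in time-lapse images, and suspect leakage if the network is evenly lit. Confirm important results using donors with a mitochondrially targeted fluorescent protein.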